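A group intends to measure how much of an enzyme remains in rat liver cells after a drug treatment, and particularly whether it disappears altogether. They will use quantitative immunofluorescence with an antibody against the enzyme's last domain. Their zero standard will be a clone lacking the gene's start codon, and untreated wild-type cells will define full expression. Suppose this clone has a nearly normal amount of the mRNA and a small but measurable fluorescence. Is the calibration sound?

The zero standard still contains the message, with its downstream coding sequence intact. In mouse cells, such transcripts can yield a little protein, as with Ki-67. For this rat enzyme, that is a risk the calibration must exclude.

Within the linear range, intensity is background plus specific signal. Let B be background, S the wild-type specific signal and f the fraction remaining in the mutant. Wild type gives W = B + S, and the mutant gives M = B + fS. Subtracting M removes fS as well as B, so drug-treated cells retaining that same fraction would appear empty. The two readings cannot determine three unknowns.

A true null supplies N = B. Then M − N = fS and W − N = S, giving f = (M − N)/(W − N). This is only a first estimate, since it assumes equal background and equal antibody binding across lines.

The practical sequence follows.

1. Confirm the mRNA by qRT-PCR and keep the downstream antibody. Regard M as unresolved, and subtract only independently measured background. Omitting the primary misses its cross-reactions, and an absence of peptides would not establish that f is zero.
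2. Apply two independent siRNAs and a control siRNA to mutant and wild type. Confirm knockdown, allow protein turnover and image identically. A drop with both indicates residual enzyme. Persistence while wild type clears probably means background, and poor knockdown is inconclusive.
3. If the signal drops or stays unresolved, make an independent null. One option uses two TALEN pairs, at the start codon and just past the stop, plus a GFP knock-in construct with homology arms. Enrich with a co-transfected hygromycin-resistance reporter of nuclease activity and screen about a hundred clones.
4. Verify transcript, protein and locus, watching for rearrangements and overexposing the normally brightest cells.
5. Stain all three lines together and estimate f.

The calibration is not yet sound for claiming disappearance. The group should take its zero from a verified null.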